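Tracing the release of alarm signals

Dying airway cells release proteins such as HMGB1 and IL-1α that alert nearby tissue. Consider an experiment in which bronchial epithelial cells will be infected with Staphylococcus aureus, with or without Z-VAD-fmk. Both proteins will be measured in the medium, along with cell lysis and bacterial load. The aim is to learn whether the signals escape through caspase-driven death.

The bacterium brings its own potential drug target. Its protease staphopain A hastens epithelial death and, in purified form, is inhibited by Z-VAD-fmk. Reduced lysis and signal release therefore cannot identify a host pathway, even at an unchanged bacterial load. Dependence requires separate evidence that caspases are necessary, beyond their being activated. A sensible first attempt is to infect normal and caspase-deficient airway cells without inhibitor, looking for less death and release in the latter. Pending that evidence, report any drug-reduced death and release as "Z-VAD-fmk-sensitive".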